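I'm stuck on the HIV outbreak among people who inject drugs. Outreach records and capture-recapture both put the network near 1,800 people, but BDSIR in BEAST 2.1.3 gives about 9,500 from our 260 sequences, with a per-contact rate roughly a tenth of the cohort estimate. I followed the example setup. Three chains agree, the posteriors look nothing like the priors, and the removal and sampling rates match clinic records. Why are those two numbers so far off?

My best bet is bias in BDSIR itself. With default priors, this version can overestimate population size severalfold and underestimate transmission rate while getting removal and sampling right. It approximates SIR dynamics with piecewise constant rates and constrains the product of transmission rate and susceptible population much better than either alone. Your errors largely cancel, leaving that product only about twofold off. Agreeing chains don't exclude this.

The bias may not appear in every setup. To check, simulate ten or so outbreaks in MASTER with 1,800 people, the cohort rate and your sampling, generate sequences, and refit.

- If the inflation recurs, blame the method, but keep its removal and sampling rates. Re-estimate the other two by approximate Bayesian computation, matching simulated trees to your dated tree with a tree-shape kernel, which scores shared branching patterns and branch lengths. Test that on the same simulations. Alternatively, constrain population size with your capture-recapture interval and report it as an input.
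- If 1,800 is recovered, suspect multiple introductions, turnover or uneven risk. Add background sequences to identify local clades and refit those, or model the structure in PhyDyn.

Check units too, since BDSIR's rate is per infected-susceptible pair per unit time, rather than per sharing event.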